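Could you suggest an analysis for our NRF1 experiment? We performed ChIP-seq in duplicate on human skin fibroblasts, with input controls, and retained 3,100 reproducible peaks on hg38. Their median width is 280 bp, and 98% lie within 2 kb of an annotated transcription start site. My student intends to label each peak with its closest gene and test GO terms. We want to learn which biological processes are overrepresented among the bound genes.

Your student's approach is right for these data. Choosing the closest gene causes trouble when much of the binding is distal, because enhancers can act on targets beyond intervening genes. Such data call for enhancer-gene links, with proximity covering whatever the links miss. However, 98% of your peaks are within 2 kb of a start site. Even a link-based map gives anything within 5 kb to the closest gene, so building one would leave virtually all your assignments unchanged.

I would proceed as follows.

1. Take start sites from an hg38 annotation and label each peak with the gene whose start site is closest. Treat the few distant peaks the same way.
2. Test GO biological processes with Poly-Enrich, using its nearest start site definition. It accounts for genes with larger assigned regions catching more peaks by chance.
3. Report terms passing FDR < 0.05, along with the genes behind them, and group heavily overlapping terms.

Describe the findings as processes associated with NRF1 promoter binding, since occupancy alone does not establish regulation. You need no enhancer catalog or looping experiment.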